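A virologist would naturally assume that a mutant chosen for poor self-association reveals what self-association is for. Yet in Rev, a horse virus protein that carries RNA out of the nucleus, the L95D mutation also disrupts nuclear localisation. Export then fails even for RNAs that tolerate poor self-association.

The difficulty is general. One piece of a protein can support several properties, while a mutant's reputation mentions only one.

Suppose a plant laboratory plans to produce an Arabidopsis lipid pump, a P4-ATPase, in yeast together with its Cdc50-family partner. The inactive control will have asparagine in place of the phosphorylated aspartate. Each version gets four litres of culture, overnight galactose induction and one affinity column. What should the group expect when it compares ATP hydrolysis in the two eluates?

Once more, a single substitution is trusted to leave everything else alone, and any unnoticed damage will be charged to the function it was aimed at. Catalysis corresponds to Rev's self-association, and reaching the tube in normal amounts corresponds to reaching the nucleus.

The analogy can't say whether yield will suffer, but a relative gives grounds for suspicion. In yeast Drs2p–Cdc50p, the equivalent mutation, D560N, sharply lowers expression of both subunits, for reasons still unproven. The group should therefore expect less activity, but possibly very little protein too. Any contaminant clinging to the pump would dwindle with it, and its activity could be mistaken for the pump's.

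The better candidate control changes the dephosphorylation motif's glutamate to glutamine. In Drs2p this mutant, E342Q, is inactive yet purifies at wild-type levels. Build its plant equivalent, grow small cultures beside wild type, and blot equal amounts of membrane protein for both subunits. Then compare pilot eluates representing equal culture volumes, and scale up a control that delivers both subunits in normal amounts.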